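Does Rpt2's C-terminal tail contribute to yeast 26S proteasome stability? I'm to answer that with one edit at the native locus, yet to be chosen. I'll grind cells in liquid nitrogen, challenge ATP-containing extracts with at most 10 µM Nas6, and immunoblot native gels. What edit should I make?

People will ask whether Nas6 simply breaks every proteasome, but wild type tolerates my highest dose.

I'm more concerned about letting one mutant define zero. Whatever activity survives gets counted as baseline, hiding the contribution I want to measure. T7 promoters in E. coli keep expressing under saturating repressor, possibly through brief lapses after replication, so even "fully repressed" isn't off.

Likewise, a tail missing only its tip might still dock, perhaps through its tyrosine. The particles would withstand Nas6, and I'd wrongly write that the tail does nothing.

For Rpt2, that false negative is real: dropping the last residue gives no detectable dissociation, although it works for Rpt3 and Rpt5. My edit will remove the complete three-residue HbYX motif, which leaves sufficient 26S. I'll compare 0, 0.1, 1 and 10 µM Nas6, watching for a modest shift from doubly capped proteasomes to free regulatory particle.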